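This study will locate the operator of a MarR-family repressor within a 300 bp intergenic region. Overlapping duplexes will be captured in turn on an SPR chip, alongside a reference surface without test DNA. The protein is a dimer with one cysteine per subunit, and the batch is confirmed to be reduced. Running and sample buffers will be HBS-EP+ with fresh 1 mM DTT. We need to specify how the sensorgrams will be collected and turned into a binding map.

A hasty report from a tiled screen can wrongly declare that a repressor has no sequence preference. That risk arises when a cysteine-containing protein is assayed without reductant, since the oxidized form can respond strongly on all probes. Here the protein is reduced and both buffers already carry fresh 1 mM DTT. The standard analysis therefore applies, and no additional redox comparison is planned.

1. We will capture each duplex and record its capture response, so that differences in DNA loading are not mistaken for differences in binding.

2. We will inject protein at 10, 100 and 1,000 nM, at 50 µL/min, with 60 seconds of association and 60 seconds of dissociation. The 1,000 nM injection will be kept for every probe, because a specific site may have a KD of a few hundred nanomolar and give little signal at lower concentrations.

3. We will strip the test DNA and bound protein between cycles and capture fresh duplex for the next injection.

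4. We will subtract the reference trace and read the response at the same point late in each injection.

5. We will calculate the expected maximum for one dimer per duplex as Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Each reading will then be converted to %Rmax = 100 × response/Rmax.

6. We will plot %Rmax against probe position for each concentration. Probes that stand clear of the background and rise with protein concentration will be called positive. The others will be recorded as showing no binding under these assay conditions.

7. We will align the positive probes, using the overlap between adjacent positives to narrow the interval and comparing separate positives for a common sequence.

The report will give the normalized profile and identify the site shared by the positive probes as the candidate operator.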